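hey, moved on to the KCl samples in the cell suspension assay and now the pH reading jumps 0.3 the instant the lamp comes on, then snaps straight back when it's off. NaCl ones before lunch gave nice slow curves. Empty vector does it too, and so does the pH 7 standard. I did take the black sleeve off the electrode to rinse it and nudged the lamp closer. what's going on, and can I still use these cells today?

Light is hitting the electrode, and yes, your cells should be fine to use today. The silver/silver chloride elements inside are light sensitive, and removing the sleeve and moving the lamp closer exposed them. The jump in the pH 7 standard shows it isn't coming from the cells or the KCl, and heating wouldn't snap back instantly.

To get going again:

- Refit the black sleeve, covering the shaft and top, and patch any gaps with foil or black tape. Keep the bulb and junction in contact with the sample.
- Put the lamp back where it was this morning, so the NaCl and KCl runs get comparable light. Match the intensity with a meter if you have an earlier reading, then tape the position.
- Run a full light cycle on the pH 7 standard, aiming for a step of no more than about 0.01. Rinse well, since buffer carryover will flatten real signals, then check the empty vector.
- If a step remains, aim the beam away from the electrode or shade its tip with black card outside the vessel. A slow creep instead suggests warming, which a heat filter or water jacket should fix.

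Meanwhile, keep the cells dark and on ice. Bring each aliquot back to assay temperature and let the baseline settle before illuminating. Run one NaCl sample first: if it matches this morning's curve, both the setup and the cells have held up. If it's weaker with the lamp back in place, wash a fresh aliquot into unbuffered salt solution and try again.

Repeat the affected KCl runs rather than subtracting the jump, because the light intensity changed too. You can reuse those suspensions after about ten minutes in the dark, unless they've had CCCP or got warm.

If this is a KR2-like sodium pump, the real KCl response may be a slow acidification that CCCP abolishes, which would point to proton pumping. KR2 may also pump potassium weakly. That isn't settled, so before treating KCl as inert, check yours against N-methyl-D-glucamine chloride, whose cation is too bulky to pump, at the same concentration, pH and residual sodium.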